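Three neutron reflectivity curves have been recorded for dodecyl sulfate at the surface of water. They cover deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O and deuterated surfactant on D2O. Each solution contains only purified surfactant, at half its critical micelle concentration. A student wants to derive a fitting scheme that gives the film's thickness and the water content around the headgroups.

Reflectivity arises from layer thicknesses and scattering length densities, ρ = Σφᵢρᵢ. Labelling changes the component densities ρᵢ. If the volume fractions φᵢ stay fixed, every curve constrains one structure.

That premise can fail for polymer-wrapped bilayer patches beneath a monolayer, whose coverage may vary with isotopic composition. These dilute, polymer-free solutions form a simple monolayer, so the premise stands.

It follows that the student should minimise χ² summed over all three curves, sharing thicknesses and volume fractions and requiring equal moles of chains and headgroups. Water fills the headgroup layer's remaining volume.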